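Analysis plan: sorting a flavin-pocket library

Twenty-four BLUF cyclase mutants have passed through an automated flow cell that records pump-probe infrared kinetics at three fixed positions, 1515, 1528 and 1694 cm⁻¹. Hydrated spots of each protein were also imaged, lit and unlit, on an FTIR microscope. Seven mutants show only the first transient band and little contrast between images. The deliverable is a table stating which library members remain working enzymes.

Marking those seven as dead could discard an enzyme about as efficient as its parent. The flow cell measures conversion per excitation, so it can miss a rare, long-lived state that builds up under a lamp. Image subtraction removes protein that is active before illumination. Both readouts could therefore be blank for a working enzyme.

Table entries will rest on turnover during uninterrupted blue illumination. We will first take lit and unlit visible spectra, flagging even slight flavin red shifts as promising. Every mutant, flagged or otherwise, will then enter a pyrophosphate assay coupled to NADH loss at 340 nm, with parent and enzyme-free wells. A matching dark plate will reveal elevated basal rates. For active members, ATP series will be fitted to v = kcat[E][S]/(KM + [S]), and both constants will be listed beside their ratio. Stopped reactions, developed after illumination, will verify the readout.

How often such spectra mislead is unknown, and the mechanisms are unproven. Until assayed, the seven will read "activity not determined."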